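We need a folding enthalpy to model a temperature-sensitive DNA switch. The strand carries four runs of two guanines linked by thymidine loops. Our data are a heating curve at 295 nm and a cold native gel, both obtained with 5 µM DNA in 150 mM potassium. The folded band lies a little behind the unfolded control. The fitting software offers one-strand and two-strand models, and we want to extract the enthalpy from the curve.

The usual choice is the two-strand model, because the band is slow. Yet loop topology alone can put a two-tetrad monomer in that position, and the mistake passes directly into the enthalpy.

Let f be the folded fraction and C the total strand concentration. For a monomer, K = f/(1 − f). For a dimer formed from unfolded strands, K = f/[2C(1 − f)²]. Applying d(ln K)/dT = ΔH/(RT²) at f = 1/2 gives

ΔH = (2n + 2)RTm²(df/dT),

where n is strand number and Tm is the midpoint in kelvin. Mistaking a monomer for a dimer replaces four with six, inflating the magnitude by half. We must therefore measure n independently.

1. Equilibrate annealed DNA cold for around two weeks. Recheck the gel against a lithium control, allowing for its slightly faster migration.
2. Collect both heating and cooling curves at 5 µM and 0.2°C per minute. Hysteresis suggests multimers and invalidates an equilibrium fit. Reversibility alone does not prove n = 1.
3. Inspect imino NMR shifts, since eight peaks could also mean a symmetric dimer. Several above 12.0 ppm indicate a two-tetrad monomer, while a cluster below 11.7 ppm indicates multimers.
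4. Switch to D2O. Expect immediate, complete signal loss from such monomers and some overnight protection in multimers.
5. Reduce DNA and potassium tenfold in separate samples, watching for monomer peaks to gain share. Dimer abundance relative to monomer is proportional to free monomer concentration, so NMR dimers may be irrelevant at 5 µM.
6. Check circular dichroism and loops. A shallow 265 nm trough and a two-base central loop between three-base loops suggest the slow, anticlockwise chair. That pattern is sparsely documented, so verify it by two-dimensional NMR.

Fit with the n supported at 5 µM, stating the evidence and the two-state assumption. If n remains unassigned, so does the enthalpy.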